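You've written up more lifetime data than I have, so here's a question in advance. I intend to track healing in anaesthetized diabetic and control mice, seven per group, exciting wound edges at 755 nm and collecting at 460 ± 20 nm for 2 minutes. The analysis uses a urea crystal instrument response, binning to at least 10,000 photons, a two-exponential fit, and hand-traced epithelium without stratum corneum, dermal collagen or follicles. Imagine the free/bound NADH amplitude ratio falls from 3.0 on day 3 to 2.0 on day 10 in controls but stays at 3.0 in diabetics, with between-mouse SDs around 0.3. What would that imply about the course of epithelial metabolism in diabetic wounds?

A keratinocyte at the wound edge stays in place, with its blood supply, throughout this measurement, so there is no excision or transfer during which its NADH can drift. It does experience anaesthesia and two minutes of illumination. Cooling or poor oxygenation can shift NADH within minutes, but to create your pattern the disturbance would have to differ substantially by both group and day. With warmed, normally breathing mice and steady photon counts during the scan, that is unlikely.

The cell also emits from more than two species, including NADPH, NADH bound to various enzymes, and some keratin. A two-exponential fit therefore summarizes short-lived and long-lived pools. Could that approximation produce the result? Moving from 3.0 to 2.0 means the long-lived amplitude rises from 25% to 33%, which would need a sizeable contaminant appearing selectively in day 10 controls. You have excluded the main sources, namely stratum corneum, collagen and follicles, and 10,000 photons with a measured instrument response is adequate for this fit. Remaining bias should affect the absolute ratios much more than the contrast, which exceeds three between-mouse SDs.

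I would read it as control epithelium shifting towards more protein-bound NADH between days 3 and 10, consistent with moving from glycolytic, proliferative repair towards more oxidative metabolism as it differentiates. Diabetic epithelium starts at a similar ratio but retains that early state through day 10. Write it up as a delayed or absent metabolic transition, since two time points cannot distinguish those, and describe the signal as NAD(P)H, an indirect indicator of pathway use.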